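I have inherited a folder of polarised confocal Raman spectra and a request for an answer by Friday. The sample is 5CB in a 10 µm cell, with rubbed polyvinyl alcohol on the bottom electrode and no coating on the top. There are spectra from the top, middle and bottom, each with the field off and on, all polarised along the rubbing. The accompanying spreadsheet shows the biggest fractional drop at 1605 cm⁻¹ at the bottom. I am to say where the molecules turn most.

Two bands in one spectrum come from the same focal volume, but two spectra at one stage height need not. The field changes the refractive index and hence the focus, with an effect on signal that depends on depth. I am tempted to credit the rubbed coating for that big drop, yet most of the difference might be optical.

So I need the 625 cm⁻¹ band, which should be indifferent to polarisation. I will test that by turning the laser polarisation on a uniformly aligned, untwisted cell, expecting only the 1605 cm⁻¹ band of the pair to oscillate.

Then I will extract S at 1605 cm⁻¹ and N at 625 cm⁻¹ from all six spectra and work out R = (S_off/N_off)/(S_on/N_on) for each position. My error bars must include the noise in N. If the bottom still stands out, I can argue for different reorientation. If it does not, I will attribute the gap to optics, noting that a thin anchored layer could go unresolved. Whether the coating improves initial order is a separate question for field-off S/N.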